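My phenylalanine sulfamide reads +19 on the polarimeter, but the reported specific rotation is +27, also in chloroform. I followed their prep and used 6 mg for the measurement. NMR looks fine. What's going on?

My best bet is the measurement, because 6 mg leaves little room for error. In 2 mL and a 1 dm cell, +27 and +19 correspond to observed rotations of only 0.081° and 0.057°. A poor blank or a bubble could account for much of that gap, and weighing errors, trapped solvent or salts will add to it.

Dry the sample to constant weight under high vacuum and repeat at the published concentration, ideally with at least 20 mg in a 2 mL volumetric flask. You can recover it all afterwards. If you're short of material, use a 1 mL flask and a microcell. Blank with the same chloroform in the same cell, average five readings, and check the path length and that c is entered in g/100 mL. Sucrose in water should give +66.5 if you doubt the instrument.

The next possibility is a mismatch in conditions. Sulfamides hydrogen bond, so the rotation in chloroform can shift with concentration and with the ethanol often present as a stabiliser. Match the temperature and wavelength, and try amylene-stabilised solvent if yours contains ethanol.

If it stays near +19, suspect partial racemisation, particularly if the prep involves long heating with base, as the sulfamoyl oxazolidinone route does. Taken at face value, your number means about 70% ee, or 85:15. With only one stereocentre, ordinary NMR won't show this. With two, epimerisation would usually give doubled signals, so a clean spectrum is reassuring.

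Chiral HPLC settles it. Make a little racemate from DL starting material and try an AD-H or OD-H column with 10 to 20% isopropanol in hexane, detecting at 210 to 220 nm. If the ee is low, check your starting material, then repeat with less base and the shortest, coolest reaction that works, or make the sulfamoyl chloride without base and couple it cold. Recheck the ee either way. If it's high and the sample is pure, report your own rotation with its conditions and move on, since literature values can be wrong too.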